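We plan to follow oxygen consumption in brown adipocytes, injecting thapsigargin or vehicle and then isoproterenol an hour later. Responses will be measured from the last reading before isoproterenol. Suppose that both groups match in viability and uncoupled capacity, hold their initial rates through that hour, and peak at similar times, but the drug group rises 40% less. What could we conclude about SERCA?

General poisoning is the obvious worry, but matching viability and uncoupled capacity argue against it.

You are also measuring from a reference taken after treatment, which misleads whenever treatment has moved that reference. Thapsigargin can do this in adipocytes, raising resting respiration so that an unchanged peak looks like a smaller response. That error, though, is exactly as large as the drug's effect at rest, and in your scenario the rates hold steady for the whole hour. The baselines before and after the drug are the same number, so the smaller rise reflects a real loss of stimulated respiration.

Keep your calculation. Report that about 40% of the response is thapsigargin-sensitive, which makes a contribution from SERCA plausible.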